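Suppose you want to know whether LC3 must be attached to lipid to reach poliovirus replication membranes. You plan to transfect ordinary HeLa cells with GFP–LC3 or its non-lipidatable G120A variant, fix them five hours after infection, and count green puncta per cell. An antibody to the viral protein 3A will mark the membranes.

**1. What would a quick reading of these counts get wrong?**

It would say that puncta cannot form without lipidation. G120A makes very few puncta in poliovirus-infected wild-type HeLa cells, yet both reporters make puncta in infected ATG5 knockouts, which cannot lipidate LC3.

**2. How should the design change?**

Add an ATG5 knockout that shows no LC3-II even after 50 μM chloroquine. Express each reporter separately, at matched levels, in that line and its parent. Give all four combinations mock treatment, virus or two hours of starvation. Starvation should induce puncta only with normal GFP–LC3 in the parent. Subtract each combination's own mock count.

**3. Which observation answers the question?**

Look at where the knockout puncta lie, staining for 3A and p62 to separate recruitment from aggregation. Knockouts accumulate p62, which binds G120A, but poliovirus destroys p62, so pay particular attention to 3A. If both reporters gather on 3A-positive membranes in the knockout, conclude that LC3 reaches them there without lipidation.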